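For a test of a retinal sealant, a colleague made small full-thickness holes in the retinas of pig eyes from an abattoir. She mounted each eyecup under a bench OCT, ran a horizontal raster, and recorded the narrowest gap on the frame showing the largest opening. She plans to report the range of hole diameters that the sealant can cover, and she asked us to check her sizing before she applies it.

A raster builds its picture from parallel slices, so each recorded gap is a width in one direction, set by how the eyecup happened to sit in its holder. Holes in soft tissue need not be round. Whenever an oval hole lies at an angle to the slices, even the best frame understates its widest span, and her reported diameters will be too small.

Before applying sealant, she should center about 24 radial sections on each hole and repeat any set that drifts off center. With both image axes at the same micrometer scale, she should choose the meridian with the widest opening and measure the narrowest gap through its depth, parallel to the pigment epithelium. Dividing the gap at right angles by this value shows the shape. If the ratios are close to one, direction made little difference.

In human macular holes, standard rasters lose a little over a tenth of the diameter, but that estimate is tentative and may not apply to cut pig retina. Averaging radial minus raster across her own specimens will give the relevant figure.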